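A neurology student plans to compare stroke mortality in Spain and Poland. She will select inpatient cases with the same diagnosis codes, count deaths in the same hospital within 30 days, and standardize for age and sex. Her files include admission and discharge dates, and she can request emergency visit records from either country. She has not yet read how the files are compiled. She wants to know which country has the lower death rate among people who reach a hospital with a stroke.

**1. What could matching codes fail to match?**

They could miss a difference in who becomes an inpatient. Leaving out emergency department deaths before admission lowers measured mortality. For heart attacks, this makes the United States look better against Germany, which counts such deaths. For her stroke comparison, it is a risk of unknown size.

**2. What should she do about it?**

She should ask each data provider where those deaths are recorded. Wherever they are omitted, she should count unadmitted emergency deaths with stroke listed first, E, and replace inpatient deaths over cases, D/N, with (D + E)/(N + E). As a sensitivity analysis, she should also recalculate both countries' inpatient rates without same-day stays, removing survivors and deaths alike.

**3. Can one correction stand in for the other?**

She cannot assume so, although they give similar ratios in the German and U.S. heart attack comparison. If her ranking depends on it, she should compare the shares of deaths on the arrival date and count unadmitted deaths in sampled emergency records. If almost none are missing, she should keep D/N. Otherwise, she should report the corrected ratios beside it before ranking.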